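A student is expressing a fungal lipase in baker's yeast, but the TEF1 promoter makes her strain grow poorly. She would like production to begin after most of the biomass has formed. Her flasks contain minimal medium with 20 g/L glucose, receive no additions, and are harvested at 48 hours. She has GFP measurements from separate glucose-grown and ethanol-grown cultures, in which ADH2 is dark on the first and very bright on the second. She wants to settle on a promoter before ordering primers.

**Question 1. Do her measurements justify choosing ADH2?**

They do not. Her production cells will exhaust glucose and then consume their own ethanol, which leaves them in a different state from cells raised on ethanol. In minimal medium, ADH2 expression after this diauxic shift can be roughly thirtyfold lower than on ethanol alone. The reason is unsettled, though a promoter that starts late may find little capacity for protein synthesis remaining. She needs a time course in her own process.

**Question 2. Which candidates should she compare, and how?**

SSA1 should lead, because its expression rises across the shift and peaks at around two days. HXT7 peaks at around one day, and ADH2 serves only as a comparator. She should integrate each ahead of GFP at one locus with one terminator, adding a TEF1 benchmark and a GFP-free strain.

She should grow them in her production medium with 100 mM MES, sampling early, about every four hours around the shift, and onward to 48 hours. Glucose and ethanol assays will locate the shift. For each sample, she should immediately read 5,000 to 10,000 cells by flow cytometry and calculate N = FL / sqrt(FSC × SSC) from mean fluorescence, forward scatter and side scatter. The percentage above background is 100 × (N / Nref − 1), where Nref belongs to the parallel GFP-free culture.

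**Question 3. What should decide the final choice?**

She needs both low early expression and high absolute expression during production. Stable GFP accumulates, so a late peak does not establish that transcription continues. Support for SSA1 is thin and rests on fluorescence, so she should put the lipase behind her best two promoters and compare growth and titre. She should also check whether stress in the lipase strain turns SSA1 on early. Healthy growth alone could mean that hardly any lipase is made.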